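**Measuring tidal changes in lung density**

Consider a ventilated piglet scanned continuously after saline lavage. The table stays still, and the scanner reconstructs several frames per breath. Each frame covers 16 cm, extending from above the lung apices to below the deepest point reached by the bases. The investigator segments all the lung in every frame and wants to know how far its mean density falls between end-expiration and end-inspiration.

Just above the diaphragm, pig lung tends to become denser towards the hila, by around 3 HU per millimetre. This matters when a single thin plane is followed through the breath. Inspiration pushes denser cranial tissue into that plane and hides some of the fall, making the measurement conservative. Laboratories do not all find this gradient, so anyone relying on one plane should check it in adjacent slices.

In this piglet, however, every frame contains both lungs in their entirety. Tissue that leaves one slice enters another and is still counted. There is no exchange with unmeasured lung, and the ordinary analysis is correct.

Select the end-expiratory and end-inspiratory frames, and exclude large vessels and bronchi by the same rule in each. Average the density over all remaining lung voxels, subtract the expiratory mean from the inspiratory mean, and average that difference over several breaths. Means of −440 HU in expiration and −550 HU in inspiration would give −110 HU. Report this directly as the whole-lung change, with no adjustment for movement.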